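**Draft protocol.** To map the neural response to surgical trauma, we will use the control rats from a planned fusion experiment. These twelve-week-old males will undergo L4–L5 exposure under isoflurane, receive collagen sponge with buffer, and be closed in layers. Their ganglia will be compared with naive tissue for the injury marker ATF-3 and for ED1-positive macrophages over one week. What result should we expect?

**Comments.** A control is being read here as plain background, although it has received something extra. Whatever that extra step does becomes part of the baseline. Geochemists meet this when they use freshly crushed rock as the blank for weathering: it can yield more extractable material than weathered rock, probably because crushing creates reactive surfaces.

Your extra step is implantation. Expect ATF-3 by day 1 and prominent macrophages around day 7, a sequence that will invite you to charge too much to trauma.

The buffer-soaked sponge itself brings macrophages into ganglia and nerves, probably without touching them. Surgery without it raises ATF-3 about as much but attracts fewer macrophages, so the marker cannot establish why they came. Amend the draft as follows.

1. Add rats with identical exposure and no implant.
2. Sample around days 1, 3 and 7, counting ED1-positive cells per area in ganglion and nerve.
3. Report surgery alone minus naive as trauma, and sponge minus surgery alone as the implant effect.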